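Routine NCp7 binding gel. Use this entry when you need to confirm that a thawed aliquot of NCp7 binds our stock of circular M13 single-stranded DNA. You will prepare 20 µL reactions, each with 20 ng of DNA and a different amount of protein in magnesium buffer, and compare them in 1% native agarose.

1. Score the band running ahead of protein-free DNA as bound. NCp7 compacts each circle and makes it faster, so looking only for slower bands misses binding.
2. Centre the titration on 6 pmol of protein, about one per 10 nucleotides, because this nearly saturates the DNA and excess promotes aggregation.
3. Include 100 mM NaCl and 1 mM MgCl₂ to limit clumping, and allow 30 minutes at 37 °C for compaction.
4. Record trailing smears and well signal separately, since they are aggregates. If they appear, dilute both partners together at that ratio and repeat.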